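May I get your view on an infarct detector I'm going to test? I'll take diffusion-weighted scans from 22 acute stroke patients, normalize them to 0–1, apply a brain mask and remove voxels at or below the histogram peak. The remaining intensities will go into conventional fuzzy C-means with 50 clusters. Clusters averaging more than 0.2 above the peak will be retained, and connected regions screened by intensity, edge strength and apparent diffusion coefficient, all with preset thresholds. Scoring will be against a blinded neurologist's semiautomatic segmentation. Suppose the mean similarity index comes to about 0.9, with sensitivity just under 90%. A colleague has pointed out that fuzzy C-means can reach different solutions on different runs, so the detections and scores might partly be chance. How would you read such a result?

Your colleague is right that fuzzy C-means can settle into different local optima. That matters most in its usual role, where a few clusters are meant to represent distinct groups and their identities are the result. It then relies on the data having well-separated groups and on a sensible starting point.

Your intensities don't form 50 natural groups, but your method doesn't need them to. You are cutting a single intensity axis into narrow, ordered bands and merging all those above a fixed level. Different starts can move the band boundaries, but that merely nudges the effective threshold near 0.2 above the peak. The average spacing is roughly 0.01 to 0.02, though wider in the sparse bright tail, so I would expect shifts of about a few hundredths at most. These mainly affect edge voxels and the occasional faint, tiny region, while clearly bright infarct stays selected. Your later screens are deterministic.

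For chance to explain a mean similarity of 0.9, substantial parts of lesions would have to appear and disappear between runs, and land favorably across 22 patients. That is implausible here.

I would read the result as real, good agreement with your neurologist on these scans, with the detector capturing just under 90% of the reference lesion voxels, assuming voxelwise sensitivity. Reruns should change the mean only slightly. Fix the initialization for reproducibility, and report the spread over a few seeds to answer your colleague.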